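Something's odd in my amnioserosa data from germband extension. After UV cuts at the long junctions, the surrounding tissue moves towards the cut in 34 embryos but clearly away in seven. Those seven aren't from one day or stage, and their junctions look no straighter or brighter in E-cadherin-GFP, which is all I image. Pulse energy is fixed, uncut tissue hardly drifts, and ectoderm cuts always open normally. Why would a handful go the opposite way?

My best bet is that those seven shots also hit a nucleus. Elongated amnioserosa cells are thin and overlap, so nuclei often lie beneath junctions, invisible in E-cadherin-GFP. Hitting one is associated with outward movement that mimics tension, though the mechanism is uncertain. The inward majority is plausible for tissue squeezed by the extending germband. Your ectoderm controls can't exclude an artefact, because damage and normal recoil both move that tissue outwards.

Add histone-RFP and take a z-stack just before each cut. Choose sites with no nucleus beneath, including a neighbour's, leaving clearance for the damage zone. Image again afterwards and score nuclear hits blind to direction. In spare embryos, deliberately cut over nuclei to test the link.

If cuts that spare nuclei still open, I'd consider these causes:

1. You also cut the yolk cell's membrane and cortex just underneath. Their retraction, or escaping yolk, could carry the amnioserosa outwards. Look for yolk granules moving with the opening or welling into it. Focus at the apical edge of the junction and reduce the energy.

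2. A cavitation bubble pushed the tissue apart. Expect a roughly radial jump in the first frame, perhaps with a dark patch and partial rebound. Use the lowest energy that reliably cuts, titrated on amnioserosa itself.

3. Those junctions really were under tension, which cadherin brightness says little about. Expect smooth, slowing separation along the junction's axis. Check whether the cells were already contracting, and whether the cuts cluster near the tissue margin.

To separate these, record transmitted light alongside GFP at five to ten frames per second. In spare embryos, aim two or three microns deeper, and separately raise the energy. If opening persists with gentle, shallow cuts clear of nuclei, add a myosin marker to test for real differences in tension.

Meanwhile, compare the seven movies with seven inward ones, using kymographs of both vertices. Check that the inward movement starts immediately too, since closure beginning tens of seconds later could be wound repair.

Report all 41, describing the seven as unexplained and possibly artefactual. In new data, report nuclear hits separately, and exclude embryos only on independent evidence of damage, never on direction.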